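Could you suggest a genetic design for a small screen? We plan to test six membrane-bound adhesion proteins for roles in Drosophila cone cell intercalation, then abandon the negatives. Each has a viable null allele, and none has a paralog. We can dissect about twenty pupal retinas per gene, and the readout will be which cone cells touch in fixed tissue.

Most people would fear cover by a related gene, which your lack of paralogs puts aside. I would think instead about the readout, which records a choice between alternative contacts. That choice probably reflects how sticky cells are relative to one another, and can survive a drop that affects them all.

A first pass through whole mutants could thus discard exactly the genes you want. Roughest and Hibris can both look unimportant after even loss, yet disturb intercalation after patchy loss. Whether any of your six behave that way is unknown.

Let no gene be dropped until you have tested it with mutant and normal cells side by side. Divide your dissections between homozygotes and small, marked FLP/FRT clones of the same allele, giving most to the clones. Fix after wild-type intercalation ends, and map the marker in the four cone cells and the two primary pigment cells around them. Calculate defective clusters over clusters scored for each pair, distinguishing one mutant member from two, since pooling can bury a strong class. Keep any gene with a class that fails more often than nearby wild-type clusters, even if its homozygotes look perfect.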